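Why do good markers name the wrong cells? I've been reading about retinal organoids lacking RB1, where dividing cone precursors display markers of ganglion and horizontal neurons. Those neurons appear to multiply while their share actually shrinks.

Inflamed mouse skin has its own version. Cells bearing the neutrophil marker Ly6G can carry several macrophage markers at once, inflating the macrophage count. Both times, a changed state brings strangers under a trusted label.

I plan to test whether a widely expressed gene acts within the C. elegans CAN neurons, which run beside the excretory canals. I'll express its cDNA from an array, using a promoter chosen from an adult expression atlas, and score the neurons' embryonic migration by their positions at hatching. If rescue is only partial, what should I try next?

My promoter would be serving outside the state it was chosen in, just like those markers, with embryogenesis replacing mutation or inflammation. Injecting more DNA might improve rescue through other cells, and I'd wrongly credit CAN.

I don't know that this promoter strays. But pgp-12 and glt-3, both called excretory-specific, are active elsewhere in embryos, so their rescue of hatchlings can't settle autonomy.

I'll therefore image my exact fragment in whole embryos, before and during migration, and replace it if expression is broad or late. Then I'll repeat the rescue and try ZF1 depletion with the verified driver. That needs a tag-only, no-driver control, since endogenous ZIF-1 acts in early somatic cells, and zif-1(gk117) if my protein is needed that early.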